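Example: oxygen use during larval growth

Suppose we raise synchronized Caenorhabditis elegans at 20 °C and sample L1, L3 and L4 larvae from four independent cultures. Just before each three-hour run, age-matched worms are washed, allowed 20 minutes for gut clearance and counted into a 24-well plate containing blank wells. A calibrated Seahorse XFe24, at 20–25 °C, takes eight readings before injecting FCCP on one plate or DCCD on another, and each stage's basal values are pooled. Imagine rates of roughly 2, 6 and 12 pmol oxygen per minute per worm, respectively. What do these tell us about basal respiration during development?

The instrument responds to falling dissolved oxygen in a small temporary chamber, so I first ask what would consume oxygen if the worms did not. Leftover food bacteria are the obvious candidate, and blank wells would not capture them. But the worms have been washed and allowed to clear their guts, and bacteria would have to supply several pmol per minute per worm to create this pattern. At very roughly a millionth of a pmol per minute per bacterium, or a few times that, this means hundreds of thousands of cells or more accompanying each larva. That is implausible after washing, so without respiring worms I would expect readings close to the blanks.

Next I wonder about pooling the two plates, since temperature or calibration could shift one baseline. The eight basal readings come before either FCCP or DCCD is injected, so both plates are measuring the same untreated state. A difference of a few degrees might move rates by roughly 10 to 30%, whereas the steps here are threefold and twofold. With each stage contributing to both plates, an offset would mostly add scatter. A glance at the baselines by plate is sensible, but I see no reason not to pool them.

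Finally, I consider what a rate per worm represents. It reflects the amount of tissue as well as its activity, and an L4 has, roughly, ten or more times the volume of an L1. That does not undermine the measurement, but it means I cannot infer that each unit of tissue respires faster.

I would read these data as a real rise in basal oxygen consumption per animal: about threefold from L1 to L3, twofold from L3 to L4 and sixfold overall, as expected for growing larvae. Comparing metabolic intensity would require normalising to protein or body volume, and that rate may well fall as the larvae grow.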